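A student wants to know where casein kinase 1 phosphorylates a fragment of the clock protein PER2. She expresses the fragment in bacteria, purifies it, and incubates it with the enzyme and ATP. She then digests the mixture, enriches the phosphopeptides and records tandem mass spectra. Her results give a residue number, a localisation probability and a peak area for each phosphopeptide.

Write a site's signal as S = B + K, where K comes from the kinase and B from background, which bacterial expression does not guarantee is zero. Detection establishes only S > 0. Finding K requires measuring B in identically processed substrate-plus-ATP controls.

Background identified with probability p escapes n independent controls with probability (1 − p)^n. For p = 1/3, three controls still miss it 30% of the time.

She should therefore run both conditions at least in triplicate, extract spike-normalised areas from every run, and accept only sites where S reproducibly exceeds B beyond the scatter. Reports of background are mixed, so she must check her own batch.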